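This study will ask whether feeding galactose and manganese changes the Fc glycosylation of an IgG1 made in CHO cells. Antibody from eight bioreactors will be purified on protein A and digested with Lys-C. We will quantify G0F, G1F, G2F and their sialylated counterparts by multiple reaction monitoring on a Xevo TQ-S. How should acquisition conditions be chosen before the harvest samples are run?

Optimize desolvation temperature, desolvation gas flow and capillary voltage together against a direct measure of in-source fragmentation. Lowering them reduces fragmentation of this glycopeptide, with capillary voltage the weakest of the three. Cone voltage and source offset make no significant difference within sensitivity tuning, so an unchanging cone ramp could leave sialylation understated in every reactor.

Using a pooled digest, we will separate native G2F from monosialylated G2F. At the sialylated peak, we will record its area as P and the G2F-channel area as D, giving F = D/(D + P). The G1F and G0F channels will be examined there for further losses.

We will monitor 4+ precursors through the m/z 138 oxonium ion, with LC at 0.15 mL/min in 0.02% TFA. The source will run at 400 L/h and 3 kV, with a desolvation temperature of 350–450 °C, where negligible fragmentation and full sensitivity are expected. Both F and parent area will guide the final adjustment. Cone and offset will then be set for response, and the method will be locked for all eight reactors.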